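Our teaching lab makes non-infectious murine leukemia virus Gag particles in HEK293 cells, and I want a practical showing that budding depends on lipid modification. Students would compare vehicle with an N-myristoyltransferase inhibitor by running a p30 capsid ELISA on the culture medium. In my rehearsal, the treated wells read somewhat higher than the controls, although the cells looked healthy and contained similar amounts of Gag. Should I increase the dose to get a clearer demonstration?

Keep the dose for now and measure the particles themselves. Your ELISA detects p30 whether or not it is inside a particle. With HIV-1 Gag, inhibiting myristoylation can raise total antigen while particles vanish, apparently because unassembled Gag exits in soluble form. Whether your murine Gag does this needs testing. A higher dose could confuse matters, since dying cells also spill Gag.

First confirm that your dose reduces clickable myristate incorporation without lowering viability. Clear the medium at 3,000 g for 10 minutes and reserve some for the ELISA. Centrifuge the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets, along with cell lysates.

Have the students calculate treated ÷ vehicle for total p30, pelleted Gag and cellular Gag. A higher total, a weaker pellet and steady cellular Gag would indicate blocked assembly with soluble release, so your demonstration may already be working. Assaying the layer above the cushion will check for soluble antigen directly.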